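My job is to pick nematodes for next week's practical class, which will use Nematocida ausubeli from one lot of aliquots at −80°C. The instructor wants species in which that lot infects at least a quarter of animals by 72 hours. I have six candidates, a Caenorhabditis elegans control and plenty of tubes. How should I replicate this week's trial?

Comparing hosts with stored inoculum sounds like trouble. Cold storage can remove a fragile capacity while a robust one carries on, and these spores may lose a marginal host without the control giving warning. In a host-range survey, I could wrongly declare a species uninfectable.

That mistake requires me to extend a result from stored spores to the parasite in general. But my question is about this very lot. If storage has cost it a host, the students won't see infection in that host either, and I would be right to leave it out.

I'll therefore replicate in the ordinary way, thawing three separate aliquots and testing each on all candidates and the control, at the class's dose and temperature. I'll score about 50 animals per plate, choose species that comfortably clear a quarter each time, and label the results with the lot number.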